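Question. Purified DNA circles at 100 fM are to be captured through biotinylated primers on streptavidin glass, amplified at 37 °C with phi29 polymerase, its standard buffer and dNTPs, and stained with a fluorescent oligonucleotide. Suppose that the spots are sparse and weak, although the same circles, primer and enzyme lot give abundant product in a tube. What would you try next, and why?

Model answer. Inactive polymerase would be most people's first guess, but the tube reaction shows that this lot works.

The slide assay demands something extra: each product must form on a solid support and still appear as a distinct point. Wherever a fixed amount of label is spread over more area, its peak brightness falls, and uneven spreading can make one object resemble several. Good synthesis therefore doesn't guarantee a good count.

Rolling circle products grown on streptavidin glass in standard buffer do spread like this, probably because the lengthening strand adheres to the coating before it can coil. Some are scored more than once, but many go unseen, so the sample seems to hold fewer circles than it does.

I would next amplify in 15% PEG 4000, which on these slides yields roughly one bright, round spot for each captured circle. For 50 µl, combine 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of 10 U/µl polymerase and 27.75 µl of water. Incubate sealed and humidified for two hours at 37 °C, then wash twice and stain. I would leave out compaction oligonucleotides, which give far fewer spots than PEG does.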